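How can a sharp change leave so little trace in a measurement? When people practise a sequence of key presses, switching the sequence slows them, but they begin adapting within a few repetitions. Averaging the whole block probably understates the initial jolt. Any strong response looks feeble once blended with enough that barely differs from baseline.

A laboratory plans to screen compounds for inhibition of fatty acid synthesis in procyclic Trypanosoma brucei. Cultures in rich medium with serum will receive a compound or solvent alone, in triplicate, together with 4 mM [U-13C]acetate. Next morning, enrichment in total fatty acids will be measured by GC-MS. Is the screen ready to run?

This readout is also a blend, and blending can bury the responsive part. Newly made fatty acids correspond to those first slow responses, and old or scavenged ones to the rest of the block. Even solvent controls will sit at natural background, about 1.5%, leaving an inhibitor nothing visible to reduce.

The screen needs changing. These cells put about as much acetate into fatty acids as into their clearly labelled sterols, but the much larger fatty acid pool probably hides it. Key presses can be reanalysed in shorter windows, whereas this measurement calls for another tracer. Use 10 µCi of [1-14C]acetate per 5 ml culture, keeping acetate at 4 mM, for 16 hours. Convert the fatty acids to methyl esters, isolate them by thin-layer chromatography, and compare radioactivity per cell with the solvent controls.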